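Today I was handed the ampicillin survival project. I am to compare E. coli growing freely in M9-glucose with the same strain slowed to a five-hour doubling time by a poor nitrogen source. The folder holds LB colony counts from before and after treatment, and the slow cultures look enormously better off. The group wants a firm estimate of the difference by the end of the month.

What does a colony tell me? It says that a cell survived both the drug and the move to rich agar. Wall-damaged cells can fail that second test. If fast cultures lose tens of times more at that step than slow ones, my ratio is inflated by the same factor.

I therefore need recovery in each culture's own medium, counted by most probable number (MPN). I will wash, resuspend to the starting volume without drug, and carry 50 µL into 450 µL until the last wells should be sterile. Three series give only about fivefold precision either way, so I will run six, with independent cultures. The slow wells need a lag plus about 28 doublings, which means guarding against evaporation for six days or so.

Once no new wells turn, I will convert the patterns to MPN and divide treated by pretreatment values.

I cannot borrow a correction factor, because the evidence is narrow. Instead I will plate every suspension too. MPN over colonies should start near one, and if it diverges between conditions after treatment, I will report the MPN effect.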